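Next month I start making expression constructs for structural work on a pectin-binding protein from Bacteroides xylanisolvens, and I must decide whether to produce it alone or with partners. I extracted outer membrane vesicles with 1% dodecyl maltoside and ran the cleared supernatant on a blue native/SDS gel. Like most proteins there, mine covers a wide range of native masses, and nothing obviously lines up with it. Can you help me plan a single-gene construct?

Hold the construct order, because that gel cannot show that your protein acts alone. When nearly everything smears, possibly owing to vesicle lipid surviving clarification, partners become unrecognisable.

First dilute fresh, cold extract about tenfold into native buffer with 0.5% dodecyl maltoside, and restore its original volume using a 100 kDa centrifugal filter. Check the filtrate for your protein. Add dye and repeat the gel alongside an equal unwashed load, since improvement is not assured in your species. If distinct spots now align with yours, identify them as candidates for coexpression.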